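Ivermectin's job in a sleep experiment is to silence mouse neurons engineered to carry a channel that it opens. At high doses, however, it keeps mice awake even without the channel, so the neurons can receive false credit for promoting sleep.

Sea urchin embryologists use Smad6 to block the developmental signal BMP. Slightly too much also blocks another signal, Nodal, probably through related machinery, and a tissue that both restrain spreads too far. In each case, extra dose brings an effect that is easily misassigned.

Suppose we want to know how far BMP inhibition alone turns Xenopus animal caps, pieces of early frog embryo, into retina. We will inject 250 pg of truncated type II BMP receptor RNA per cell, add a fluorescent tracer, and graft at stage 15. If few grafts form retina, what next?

Turning up a lone blocker risks recruiting a second process, as in the mice and urchins. Here that is Activin/Nodal signalling through Smad2, which the receptor can suppress before fully blocking BMP, probably through shared partners. Losing both promotes retina, so an improvement could exaggerate BMP's role.

Not every laboratory agrees, so measure it. Test 30 to 500 pg against untreated caps, blotting for phospho-Smad1/5/8, which reports BMP, and phospho-Smad2. Stay below the dose at which Smad2 activity falls, accepting that no selective dose may exist. Dual blockade remains useful simply for making frog retina, but when sustained it can repress eye genes in adherent human embryonic stem cells. Outside caps, first compare results with and without Activin/Nodal inhibition.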